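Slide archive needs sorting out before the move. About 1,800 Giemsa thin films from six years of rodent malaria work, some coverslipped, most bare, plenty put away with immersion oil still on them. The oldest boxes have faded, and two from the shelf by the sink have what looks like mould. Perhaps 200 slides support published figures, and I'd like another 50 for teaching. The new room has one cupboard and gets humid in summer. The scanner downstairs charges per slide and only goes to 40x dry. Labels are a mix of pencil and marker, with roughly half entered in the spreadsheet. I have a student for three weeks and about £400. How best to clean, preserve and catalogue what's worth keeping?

I'd keep the 250 priority slides, plus anything irreplaceable or still under your funder's retention rules, and spend the money on dry storage. Skip bulk scanning, because 40x dry won't give reliable parasite detail. Photograph the important slides on your own microscope at 100x oil instead.

- In week one, sort and catalogue. Give each keeper a unique ID on a solvent-resistant label, and record experiment, parasite strain, date, figure, condition and box position. Photograph labels before using solvent, which removes marker. Bag the two mouldy boxes and inspect their neighbours.
- In week two, image and clean. Capture the published slides before treating them, and trial the cleaning on expendable ones. Lift oil from bare films with lens tissue without rubbing, then give them two changes of xylene or a substitute in a fume hood, a few minutes each, or longer for hardened oil. Avoid alcohol, which strips Giemsa. Just wipe coverslipped slides, since soaking loosens the mountant.
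- In week three, finish mounting and pack. Coverslip the teaching set and valuable bare films with DPX once completely free of moisture, and let them cure flat for several days before boxing.

Allow roughly £120 for plastic slide boxes, £100 for solvent, mountant and coverslips, £80 for gasketed tubs, indicating silica gel and humidity cards, and £40 for labels, leaving £60 spare. Keep the tubs dark, off the floor and below about 50% humidity, and check the gel monthly in summer. Lower priority slides can simply be blotted and catalogued by box.

Open the mouldy boxes in a safety cabinet, rescue only essential slides, store those separately and discard the boxes. Faded bare films can often be de-oiled, destained in methanol and restained in 5 to 10% Giemsa at pH 7.2 for 20 to 30 minutes. Results vary, so leave published originals alone if readable. For teaching, fresh films from the next scheduled infection will usually beat restored ones.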